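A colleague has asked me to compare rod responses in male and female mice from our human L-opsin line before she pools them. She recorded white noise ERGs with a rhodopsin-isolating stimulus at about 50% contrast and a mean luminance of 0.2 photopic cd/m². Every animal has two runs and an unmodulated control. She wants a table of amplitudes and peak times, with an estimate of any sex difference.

A rushed table could list an inverted cone-like peak as the rod N1, if the recordings had been made at roughly 2.5 to 10 cd/m². At those levels, rhodopsin stimulation in this line can give something close to a mirror image of the L-opsin response. I would then have to sort traces by polarity and report the reversed ones on their own.

Hers were all made at 0.2 cd/m², more than ten times dimmer than the bottom of that range. That is ordinary rod territory. I can use our normal peak search, and I have no reason to ask her for extra cone recordings.

I'll begin by cross-correlating every run with the calculated rhodopsin excitation. I must load that column from the stimulus file, since some LED columns may be in counterphase. The unmodulated controls get identical processing so that I can see the noise floor.

Next I'll correlate each animal's two runs, time point against time point. They ought to agree well in light this dim, so a poor match would make me suspect the recording. I'll average the good pairs, leaving one trace per mouse.

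My baseline will be the opening 6 ms. I'll look for N1 at around 32 ms, P1 at around 60 ms and N2 somewhere from 105 to 140 ms. Both trough depths are taken from baseline, the P1 height is taken from N1, and the clock starts at zero lag. I'll label the late trough simply N2, because its proposed ganglion cell origin is unconfirmed.

Labs have not all found the same behaviour in these recordings, so I'll view the picked points on our traces to make sure the windows suit them.

Then I'll tabulate the values by sex and give her each difference with a confidence interval, using the mouse as the unit of analysis.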